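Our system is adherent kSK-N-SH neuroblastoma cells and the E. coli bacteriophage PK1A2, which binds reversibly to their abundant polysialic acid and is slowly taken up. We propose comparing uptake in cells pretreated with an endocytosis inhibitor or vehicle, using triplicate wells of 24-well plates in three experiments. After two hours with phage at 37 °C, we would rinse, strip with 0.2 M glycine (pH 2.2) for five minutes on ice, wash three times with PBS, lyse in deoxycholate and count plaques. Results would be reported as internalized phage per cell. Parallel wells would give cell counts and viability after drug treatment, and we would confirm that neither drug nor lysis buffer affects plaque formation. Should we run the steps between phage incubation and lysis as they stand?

A plaque will count as internalized phage whenever an infectious particle survives the strip and reaches the lysate, so I need to know what else could change that number. Parallel wells cover drug toxicity and cell number, and the plating checks cover effects of the drug and deoxycholate on infectivity. None of those shows where the phage was.

The receptor is abundant and uptake is slow, so after two hours I expect most cell-associated phage to remain outside. If, for illustration, 2% is inside and the strip leaves 5% of the surface pool infectious, about 70% of the plaques come from outside. Even complete inhibition would then look like a 30% reduction. The strip has to be extremely efficient.

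Can I count on glycine for that? Binding is reversible, but that does not establish that acid reverses it. A particle with several tailspikes on a dense polymer can hold on or rebind through brief washes. Acid might kill whatever stays attached, which would serve equally well for plaque counting, but nothing stated shows that five minutes on ice inactivates cell-bound PK1A2. There is an opposite risk too, because pH 2.2 could damage or detach cells and lose internal phage during the washes. Viability measured after drug treatment alone would miss that.

The known receptor offers a more direct route. Excess free polysialic acid should occupy the tailspikes as they release and prevent rebinding, at neutral pH and with little stress on the cells. I have better mechanistic grounds for that than for acid, although its efficiency also needs measuring. Cells given phage only in the cold would provide the test, since they should bind it without taking it up, leaving any plaques after stripping as surface background.

I would not run these steps as they stand. I would replace the glycine step with a cold incubation in excess free polysialic acid, followed by the PBS washes and lysis. Before the three inhibitor experiments, I would test it on cold-bound wells with and without stripping, and extend the competition until the residual count is a small fraction of that recovered after uptake at 37 °C.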